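A microscopist would assume that falling correlation between two labels means the proteins are parting company. I read that in STED super-resolution imaging, though, a scarce protein shows up as faint, scattered dots. That noise probably drags correlation toward zero, so a drop in abundance can pass for relocation.

Interaction predictors have a similar weakness. Proteins bind themselves far more often than they bind a random partner, so a model favouring self-pairs scores well while discovering few partners. In both, the makeup of the sample moves the number.

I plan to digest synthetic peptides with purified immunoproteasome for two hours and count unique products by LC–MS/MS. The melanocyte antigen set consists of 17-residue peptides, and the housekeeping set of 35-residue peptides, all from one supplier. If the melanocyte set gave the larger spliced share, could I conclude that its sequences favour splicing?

My groups differ in more than origin, and a score sensitive to that other difference would separate them anyway. Length corresponds to abundance, and products carrying a substrate end to self-pairs. With constitutive proteasome these are about half spliced, versus some 13% of internal products, probably because end fragments are released more readily. The share therefore tends to drop with length, although pairings multiply. I suspect the same of immunoproteasome, so the melanocyte set could lead through shortness alone.

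I'll calculate terminal and internal shares separately, and plot both, with the terminal proportion, against length. If ends explain the gap, only that proportion should change much. Any claim about sequence must rest on internal products. Because digested synthesis errors can imitate splicing without showing in enzyme-free controls, I'll also drop products sharing junctions with faulty precursors and retest key ones on independently made substrate.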